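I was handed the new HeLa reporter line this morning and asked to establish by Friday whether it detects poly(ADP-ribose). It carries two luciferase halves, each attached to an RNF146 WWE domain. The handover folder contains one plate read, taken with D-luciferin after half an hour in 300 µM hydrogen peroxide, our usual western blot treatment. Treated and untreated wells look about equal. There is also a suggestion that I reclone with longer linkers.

I suspect the dose first. This kind of sensor brightens between about 12.5 and 50 µM peroxide, then loses light, so 300 µM could hide a perfectly good construct.

That ceiling rests on one cell line, so I'll test doubling doses from about 3 to 200 µM for 30 minutes. The matched R163A mutant, which cannot bind the polymer, gets identical treatment. For each line I'll divide mean treated light by mean vehicle light. I want a dose where the sensor is still climbing and the mutant stays flat. Recloning can wait.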